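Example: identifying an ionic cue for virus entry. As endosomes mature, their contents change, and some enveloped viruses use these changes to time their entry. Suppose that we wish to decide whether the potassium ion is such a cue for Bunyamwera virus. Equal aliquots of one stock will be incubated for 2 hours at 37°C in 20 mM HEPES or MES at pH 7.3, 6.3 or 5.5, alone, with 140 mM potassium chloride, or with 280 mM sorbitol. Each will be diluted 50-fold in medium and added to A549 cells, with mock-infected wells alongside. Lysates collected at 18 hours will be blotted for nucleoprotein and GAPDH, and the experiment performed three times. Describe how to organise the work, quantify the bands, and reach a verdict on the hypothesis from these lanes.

These lanes can show whether potassium chloride affects infection, but they cannot identify potassium as the cue. We must add 140 mM sodium chloride at each pH. Sorbitol matches the osmolarity of the salt, but supplies neither ionic strength nor chloride, and either could alter the stability of a virion, especially in acid.

We run all twelve conditions and the mock together in each repeat, on one blot exposed within the linear range. After subtracting background, we divide nucleoprotein by GAPDH and express each value relative to buffer alone at the same pH, comparing log ratios across the three experiments. Dilution leaves only 2.8 mM added salt on the cells, so a large effect can reasonably be assigned to the pretreatment.

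If potassium chloride consistently gives more nucleoprotein than both sodium chloride and sorbitol, a potassium-specific cue is supported, although an 18-hour signal reports entry indirectly. If both salts raise it equally, the effect is a general one of salt. If sorbitol does so too, it is osmotic.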